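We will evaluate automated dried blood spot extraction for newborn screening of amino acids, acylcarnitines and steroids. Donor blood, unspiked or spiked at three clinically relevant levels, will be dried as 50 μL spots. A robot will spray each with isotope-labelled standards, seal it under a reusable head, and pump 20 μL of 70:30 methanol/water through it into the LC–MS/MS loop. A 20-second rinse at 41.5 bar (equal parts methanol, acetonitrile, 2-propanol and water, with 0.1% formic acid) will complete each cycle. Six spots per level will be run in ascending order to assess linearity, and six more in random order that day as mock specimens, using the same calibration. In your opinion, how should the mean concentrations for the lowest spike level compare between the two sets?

The main difference between your sets is what precedes each low spot. In ascending order it follows an unspiked or low spot, whereas in random order it may pick up residue left in the head or tubing by a high one.

Suppose your top level is roughly 10–50 times the lowest. About a quarter of the randomised low spots will follow a top spot, so raising their mean by 10% would require carryover of roughly 1–4%. Against that, a 20-second rinse at an assumed 1–3 mL per minute delivers about 0.3–1 mL, or 15–50 times the extraction volume. Its water and acid clear amino acids, while the organic solvents dissolve steroids and long-chain acylcarnitines well. I would expect residue of a few tenths of a percent or less, shifting the mean by a few percent at most. A blank after a top spot would confirm that.

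Sensitivity could also drift between sets, but the labelled standards drift with their analytes, so little of that should reach the ratios within one day.

The two means should agree within ordinary assay precision, roughly 10–15%, with no meaningful upward bias in the randomised set.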